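It would be easy to read a dead catechol 1,2-dioxygenase assay as proof of a misannotated gene. According to today's reading, though, this enzyme can be inactivated simply by freezing, and crude extracts fade even in the refrigerator. Nobody knows why. The sensible retest uses fresh extract.

I also read about carotenoid esters, oily plant pigments whose chromatography peaks can shrink as vials wait in a cooled sample tray. They probably crystallise out. I see no shared chemistry, but in both cases a temperature chosen by habit causes a shortfall that gets attributed to the source material.

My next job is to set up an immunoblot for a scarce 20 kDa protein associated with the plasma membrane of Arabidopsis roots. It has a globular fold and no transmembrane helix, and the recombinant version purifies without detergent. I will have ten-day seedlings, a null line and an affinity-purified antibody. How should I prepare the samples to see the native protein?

I am about to inherit a temperature too, with no knowledge of whether my target tolerates it. Such steps can take out one vulnerable component and leave everything else looking fine. My equivalent of the freezer or tray would be the 95 °C block, and my false verdict would be "barely expressed" or "bad antibody". The reading doesn't tell me to avoid ice, since which temperature does harm is particular to each system.

The relevant fact for blots is that boiling in SDS can extinguish the band of bacterial ComFC, which is just as small, globular and membrane-associated, and also purifies without detergent. Aggregation is only a guess, and one protein gives me grounds for no more than a check.

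I will grind and sonicate the roots cold with protease inhibitors, add reducing Laemmli buffer, and divide each extract. Half will sit at room temperature for 10–15 minutes, and half will get five minutes at 95 °C. Equal loads go straight onto my first gel. Since unheated proteins can run oddly, I will identify the band by its absence from the null line, and keep the treatment that shows it best.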